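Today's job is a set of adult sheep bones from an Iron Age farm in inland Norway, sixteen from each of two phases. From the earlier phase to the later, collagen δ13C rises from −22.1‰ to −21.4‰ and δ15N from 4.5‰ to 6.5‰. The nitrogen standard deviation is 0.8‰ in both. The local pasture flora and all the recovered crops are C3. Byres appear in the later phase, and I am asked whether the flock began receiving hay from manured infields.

Both isotopes go up together, which makes me think about wild forage. In dry grassland with a mixed flora, C4 herbs may be naturally richer in nitrogen-15 than coexisting C3 herbs. The working figure for semi-arid northern China is 2.3‰, with a species range of about 1–5‰. There I would multiply the offset by the increase in C4 intake and deduct the product before discussing manure. I would also test it against local wild plants, as anyone borrowing it should, because it has not held consistently elsewhere.

That mechanism needs C4 plants in the diet, and this farm had none in its pastures or fields. Both carbon means are ordinary values for C3 feeders. A shift of 0.7‰ can come from more open grazing, water availability or a change in the plant parts eaten. Turning it into a C4 fraction would invent a food, so I will use the usual analysis.

First, I will screen collagen yields and C:N ratios and verify that each bone represents a separate adult, since suckling raises δ15N.

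Second, I will compare the phases directly. The nitrogen increase is 2.0‰, and its standard error is 0.8 × √(2/16), about 0.28‰. The 95% interval runs from roughly 1.4‰ to 2.6‰, well clear of zero.

Third, I will look for elk or deer from both phases. A matching rise in them would suggest an environmental change, whereas steady values would point towards husbandry.

Fourth, I will compare any charred barley across the phases for independent signs of manuring.

Finally, I will report the full increase without a forage correction. Provided those checks agree, it is consistent with manured hay and fits the arrival of byres, although grazing on heavily dunged ground could leave the same signal.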